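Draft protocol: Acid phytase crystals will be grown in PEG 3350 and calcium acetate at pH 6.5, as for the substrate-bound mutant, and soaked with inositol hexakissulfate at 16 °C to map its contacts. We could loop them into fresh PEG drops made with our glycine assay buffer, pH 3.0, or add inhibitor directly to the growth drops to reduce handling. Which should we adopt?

Comments: Direct addition assumes that a procedure fitted to one binding partner will serve another. Partners differ in their preferred conditions, and the one further from its own gets undervalued. A truncated cell receptor, restored by a peptide, similarly underperforms in fusion assays timed for the complete receptor, probably because it assembles slowly.

In this draft the inherited choice is pH 6.5. The substrate binds there, but the analogue can weaken some hundredfold just in going from 3.0 to 5.5, so gentler handling risks a vacant site. Prefer the transfer, which also removes calcium, a possible further obstacle.

1. Measure IC50 from pH 6.5 to 3.0 at constant substrate, and select the most inhibitory pH that preserves diffraction.
2. For pH 3.0, soak for 10–25 minutes in 0.6 M glycine, 20% PEG 3350, 20% glycerol and 9 mM inhibitor, close to its solubility limit.
3. Cryoprotect with PEG raised to 22% and glycerol to 30%, changing nothing else.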